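How does a protein vanish from a blot that contains it? I've been reading about claudin-23, which can run at several times its predicted size in colon cells, probably as assemblies that withstand detergent. Trim the membrane around the predicted position and it seems absent. A rule fitted to familiar examples throws out the odd one unseen.

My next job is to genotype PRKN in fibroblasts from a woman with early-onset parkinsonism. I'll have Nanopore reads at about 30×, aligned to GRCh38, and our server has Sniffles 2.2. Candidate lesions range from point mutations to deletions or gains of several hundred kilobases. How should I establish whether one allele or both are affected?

The caller also trims before I look, and whatever it cuts will seem never to have existed. Above 50 kb, it keeps a deletion only if central depth is below about 0.66 of flanking depth. A heterozygous deletion should give 0.5, so uneven coverage can push it outside the window, like that high band. Defaults can report one deletion correctly and drop a larger one on the other allele, making her look like a carrier.

So one call means "undetermined" until I've viewed my whole lane: binned depth across PRKN and a few megabases either side. I'll rerun with `--long-del-coverage 1.5`, check new calls against depth and junction reads, run a small-variant caller for point mutations, and phase any pair. Large gains can stay uncalled after tuning and realignment, so I'll look for those directly, at depth ratios near 1.5 or 2.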